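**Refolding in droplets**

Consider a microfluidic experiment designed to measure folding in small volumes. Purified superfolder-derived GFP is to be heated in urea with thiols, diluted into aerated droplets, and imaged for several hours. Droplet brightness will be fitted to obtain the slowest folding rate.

Brightness also depends on chromophore maturation. In bulk solution, this protein, so treated, shows a slow phase at the maturation rate, worth roughly 10–20% of recovery. Should droplets behave alike, that phase would be mistaken for folding.

Image parallel droplets of protein denatured with 5 mM dithionite, which reduces the chromophore. Their single-exponential recovery gives the rate of oxidation, maturation's slowest step. If the ordinary droplets' slowest rate differs, exclude aggregation and drift and analyse normally. If it matches and is clear of the faster phases, report it separately as probable maturation.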